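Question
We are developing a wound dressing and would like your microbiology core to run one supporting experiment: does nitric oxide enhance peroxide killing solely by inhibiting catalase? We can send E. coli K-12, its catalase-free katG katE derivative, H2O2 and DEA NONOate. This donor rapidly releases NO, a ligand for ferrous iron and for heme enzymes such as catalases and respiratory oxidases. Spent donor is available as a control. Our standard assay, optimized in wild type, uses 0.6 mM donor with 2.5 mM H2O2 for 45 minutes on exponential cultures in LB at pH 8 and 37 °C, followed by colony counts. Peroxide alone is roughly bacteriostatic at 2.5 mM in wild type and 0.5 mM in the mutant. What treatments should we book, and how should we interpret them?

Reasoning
If catalase is NO's only relevant target, NO should add no killing once catalase is gone. Using 2.5 mM peroxide in both strains would test that badly, because the mutant might already be killed to the detection limit. The obvious adjustment is 0.5 mM for the mutant, with everything else unchanged.

But does the donor dose still do the same job? It was optimized at roughly one donor molecule per four of peroxide. At 0.5 mM peroxide that ratio rises fivefold, and since I know DEA NONOate yields up to about 1.5 NO per molecule, total NO released could exceed the peroxide. Peroxide kills largely by reacting with ferrous iron and damaging DNA, and NO binds that same iron. It could therefore protect the mutant by suppressing this chemistry. Meanwhile, inhibition of respiratory oxidases can build up reductants that recycle iron and promote killing. Those effects might cancel, giving a null result that wrongly suggests catalase explains everything.

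Spent donor handles breakdown products but cannot reveal that cancellation. Release kinetics should not separate the strains, since pH and temperature match. Simply scaling the donor down is insufficient too, because a smaller dose might not inhibit respiration for long enough. Protection is plausible rather than certain, but it makes any single dose hard to interpret.

I would book wild type at 2.5 mM peroxide and the mutant at 0.5 mM, each with 0, 0.03, 0.06, 0.12, 0.3 and 0.6 mM donor. The 0.12 mM dose preserves your original ratio in the mutant. Include untreated, donor-only and peroxide-plus-spent-donor cultures, counting colonies at zero and 45 minutes in three independent runs.

Provided wild type shows its usual enhancement, extra mutant killing beyond the separate treatments at any dose would confidently reject catalase as the sole target, even if it vanishes at 0.6 mM. No enhancement across the series would support catalase as the main route under these conditions, without proving exclusivity. A null at 0.6 mM alone should carry no mechanistic claim for your dressing.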